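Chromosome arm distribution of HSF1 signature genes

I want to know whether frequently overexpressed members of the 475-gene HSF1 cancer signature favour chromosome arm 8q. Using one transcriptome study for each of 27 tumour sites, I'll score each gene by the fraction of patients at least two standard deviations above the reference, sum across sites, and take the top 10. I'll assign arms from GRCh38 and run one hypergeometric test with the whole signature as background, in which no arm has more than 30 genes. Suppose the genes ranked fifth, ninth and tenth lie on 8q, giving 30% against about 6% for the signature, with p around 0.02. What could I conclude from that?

I'd expect about 0.6 genes from 8q in a random ten, so three is an excess, and using the signature as background properly accounts for the arm's gene content. But two of the three sit in the last two places, which makes me ask how much depends on where the list stops.

At the top eight, I'd have one hit and p of roughly 0.4. At nine, I'd have two and p of roughly 0.1. If the tenth gene swapped with an eleventh from another arm, p would be roughly 0.12. One swap is enough to remove significance, and neighbouring scores among 475 genes could easily be close enough for different patients or studies to cause it. Choosing ten in advance keeps the test legitimate, but doesn't make the result stable. Further 8q genes might lie just below the line, though these results can't tell me that.

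I also wonder whether the three are neighbours. Genes on 8q are often gained together, so they could reflect one recurrent amplicon, which would say little about the arm as a whole or about HSF1 regulation.

I'd conclude only that there is a nominal enrichment at this particular cutoff, resting on two borderline genes. It is suggestive, but doesn't establish that frequently overexpressed signature genes favour 8q. To settle that, I'd compare the ranks of all 8q signature genes with the rest, show enrichment across cutoffs such as 20, 50 and 100, resample patients to check rank stability, and inspect the hits' positions and copy number.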